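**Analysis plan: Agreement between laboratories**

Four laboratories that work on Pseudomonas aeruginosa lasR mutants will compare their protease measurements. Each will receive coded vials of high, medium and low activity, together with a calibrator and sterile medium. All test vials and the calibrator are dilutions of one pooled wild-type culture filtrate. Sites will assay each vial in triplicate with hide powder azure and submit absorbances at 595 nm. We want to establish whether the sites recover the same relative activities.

Dye release from hide powder reflects the combined action of whichever proteases in a sample can digest it. When different strains are compared, this total can remain high despite a loss of LasR-regulated activity, which is why classifying isolates calls for casein and elastin. Our vials all come from one pool. They contain the same enzymes in the same proportions and differ only in concentration, so hide powder is suitable and will be used alone.

Each site will thaw vials once and follow the same incubation conditions. We will subtract its sterile-medium blank and construct a standard curve from its serial dilutions of the calibrator. Vials reading above the usable range will be diluted and reassayed. Relative activity will be interpolated from the curve and corrected for any further dilution.

Percent recovery will equal 100 times measured activity divided by the activity expected from the vial's preparation. For each level, we will report mean recovery by site and coefficients of variation within and between sites.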